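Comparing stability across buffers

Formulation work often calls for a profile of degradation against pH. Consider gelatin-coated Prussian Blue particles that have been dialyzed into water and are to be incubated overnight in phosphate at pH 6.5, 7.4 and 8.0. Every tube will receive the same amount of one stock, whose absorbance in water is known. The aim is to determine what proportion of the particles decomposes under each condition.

Equal amounts of particles do not give equal starting absorbances. Raising the pH sets up a rapid equilibrium in which the band is weaker and blue-shifted, although the particles remain whole. At pH 7.4, expect a reversible decrease on the order of 20% within seconds. Because the decrease varies with pH, a shared water reference adds a different false loss to each condition and distorts the profile.

Every tube consequently needs a time-zero measurement in its own buffer. Bring the buffers to the incubation temperature and prepare a particle-free blank for each. Start the tubes one at a time, reading each within a minute of adding stock, before appreciable decomposition can occur. Use a single wavelength, such as 690 nm. After blank subtraction, calculate:

Percent decomposed = 100 × [1 − A(tube, overnight) / A(tube, just mixed)].

Where early fading is rapid, as it may be at pH 8.0, collect several closely spaced readings and extrapolate to the mixing time. Recheck pH at the end, particularly in the 6.5 tubes, where small drifts affect absorbance most.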